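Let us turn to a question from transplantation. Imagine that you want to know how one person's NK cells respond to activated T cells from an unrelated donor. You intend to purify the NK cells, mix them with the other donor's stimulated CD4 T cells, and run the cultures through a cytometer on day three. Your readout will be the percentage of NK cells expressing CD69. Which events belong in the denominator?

Most of you will say the CD56-positive, CD3-negative ones. That works for NK cells grown alone. But when human NK cells touch activated CD4 T cells, a fraction pick up CD3 from them, and many become dimly CD4-positive. Exclude CD3 and you throw away roughly 5 to 40 percent of your NK cells. We know this for cells from the same healthy donor. With unrelated donors it is untested, so design the experiment as though it could happen.

Think about what that would do to your percentage. You are asking about a response to T cells, while discarding NK cells that have been in contact with them. And you cannot simply take everything with CD56, because some T cells express it too.

So mark the NK cells while you still have them in their own tube. Give them 5 micromolar CFSE for ten minutes at room temperature, wash, and then mix, keeping some in NK-only wells. Record CD3 at harvest, but exclude on neither CD3 nor CD4. Your denominator is every live, CFSE-positive singlet, including the dimmer ones that have divided.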